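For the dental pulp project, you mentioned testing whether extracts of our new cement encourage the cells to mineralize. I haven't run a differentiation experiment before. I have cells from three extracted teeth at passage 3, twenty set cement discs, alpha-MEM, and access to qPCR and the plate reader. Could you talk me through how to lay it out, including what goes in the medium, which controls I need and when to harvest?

I'd compare two non-toxic extract dilutions, each with and without osteogenic supplements, keeping the three teeth separate as your biological replicates (ideally from different donors). That shows whether the cement induces mineralization or enhances it.

Incubate sterile discs in alpha-MEM for 24 hours at 37 °C, at about 3 cm² of surface per mL. Pool, filter, note the pH and freeze in aliquots. Work out your total feeding volume first, as twenty discs may yield little. Run a three-day resazurin test on neat extract and twofold dilutions to 1:16, then choose the strongest two retaining about 90% of control viability.

Growth medium is alpha-MEM with 10% FBS and antibiotics. For osteogenic medium, add 50 µg/mL ascorbate-2-phosphate, 5 to 10 mM beta-glycerophosphate and 10 nM dexamethasone. Supplement after diluting the extract so that all groups match. Seed about 10,000 cells per cm², using 48-well plates for assays and 24-well plates for RNA, with triplicate wells per tooth and harvest. Start treatment near confluence and feed every two to three days, gently, because older layers peel.

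Your negative and positive controls are growth and osteogenic medium without extract. Also run cell-free wells for every medium, since cement extracts can precipitate calcium phosphate that stains just like cell-made mineral. Add an MTA or Biodentine extract if you want a clinical benchmark.

Measure alkaline phosphatase activity at days 7 and 14, normalized to protein. Collect RNA at days 0, 7 and 14 for RUNX2, ALPL, DSPP and DMP1, with two stable reference genes. At day 21, fix and stain with 2% alizarin red at pH 4.2, photograph, extract with 10% cetylpyridinium chloride and read at 562 nm. Keep a spare plate for day 28 in case your positive control is slow.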